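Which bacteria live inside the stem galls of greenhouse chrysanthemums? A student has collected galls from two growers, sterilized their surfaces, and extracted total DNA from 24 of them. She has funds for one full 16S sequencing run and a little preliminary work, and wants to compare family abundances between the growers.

Each template contributes reads roughly in proportion to its starting copies multiplied by its amplification. Suppose organelle rRNA genes outnumber bacterial ones 99 to one. Primers that copy both equally then give just 1% bacterial reads, however deeply she sequences.

Improvement therefore requires selectivity. The V5–V7 pair 799F/1193R disfavors chloroplasts, and size selection discards the longer mitochondrial product. How much escapes is inconsistent between laboratories: host reads can be negligible or exceed 90%. She must sequence a few galls this way and classify the reads, as chloroplast products resemble bacterial ones on a gel.

If host remains high, its amplification must fall further. She should add oligos to the first PCR that bind the remaining organelles' rRNA genes exactly and bacterial genes poorly. A 3′ C3 spacer keeps them from becoming primers. Suppression compounds over cycles, so blocking both organelles can lift the bacterial share around twentyfold, though most reads may still be plant.

Paired libraries with and without blockers let her check gain and bias. The required reads per sample then equal the bacterial depth where rarefaction flattens, divided by her lowest bacterial fraction.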